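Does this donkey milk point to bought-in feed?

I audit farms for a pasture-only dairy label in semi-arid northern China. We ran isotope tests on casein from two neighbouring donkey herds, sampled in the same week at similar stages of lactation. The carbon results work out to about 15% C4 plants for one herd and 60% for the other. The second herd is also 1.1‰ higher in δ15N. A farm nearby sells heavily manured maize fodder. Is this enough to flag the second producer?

No, because a pasture full of wild amaranth, saltwort or foxtail could give you both signals. In your region, uncultivated C4 herbs typically carry about 2.3‰ higher δ15N than C3 herbs on the same ground. Allow roughly 1–5‰ depending on species, with nitrogen-rich forbs towards the top.

Work out the natural contribution as the offset multiplied by the difference in C4 share. For you, that is 2.3 × (0.60 − 0.15), or about 1.0‰. Taking it from 1.1‰ leaves 0.1‰, which is well within the uncertainty from the offset, diets and herd means. Try 1‰ and 5‰ too, plus zero and a negative value. If the forages differ in protein content, use their shares of dietary nitrogen.

The offset does not turn up everywhere, and perennial C4 grassland needs its own baseline. Clip several plants of each species the donkeys eat, pairing C3 and C4 within unmanured patches, and weight them by intake. Test the maize as well. Unless a clear excess survives, record that grazing can explain the milk, although these tests cannot exclude maize.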